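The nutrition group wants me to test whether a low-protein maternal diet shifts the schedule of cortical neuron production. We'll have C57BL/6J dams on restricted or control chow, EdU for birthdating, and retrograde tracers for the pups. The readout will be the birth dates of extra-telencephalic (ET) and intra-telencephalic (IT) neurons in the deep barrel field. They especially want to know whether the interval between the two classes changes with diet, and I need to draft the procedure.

The standard shortcut is to inject a little tracer into the peduncle and call every unlabeled neuron IT, but that gives the oldest cells an identity without evidence. Such injections mainly label E13.5-born neurons and miss essentially all of the smaller E12.5 cohort. Callosal tracing misses them as well. If diet changed the size of that cohort, I could mistake the change for a shift in IT timing.

My best bet is a callosal fill, so both classes rest on visible label. It's a practicable method, without proof that it sorts cells more accurately than exclusion.

In both diet groups, I'll give one EdU injection per dam, 50 mg/kg intraperitoneally, assigning litters to days from E12.5 to E15.5. The morning of the plug counts as E0.5.

Surgery will be at P5, since I can expect callosal label in about 30% of layer 6 neurons then, compared with about 10% from adult tracing. I'll use 0.5% fluorescent cholera toxin B at two sites, 1.0 and 1.4 mm posterior to bregma and 0.5 mm off the midline. Each gets 460 nl over depths of 1.05–1.35 mm, at 9.2 nl per second or slower. Restricted pups may be smaller, so pilots from both diets must show tracer confined to the tract at two hours. The opposite peduncle gets 27.6 nl of a different color.

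At P10, I'll examine the peduncle-injected hemisphere and exclude bad fills. I'm looking for callosal label in most upper-layer and layer 5A neurons, roughly 30% in layers 5B and 6, and almost no cells with both colors.

Separately for each diet, tracer and layer, I'll divide each date's traced EdU-positive neurons per section by the all-date sum. If the story comes to depend on untraced cells, I'll stain for NeuN, TLE4 and CTIP2. Mostly TLE4- and CTIP2-positive neurons would be presumptive ET, with thalamic tracing to try next.

The diet comparison will use the traced curves alone, and untraced neurons will get their own column, headed unclassified.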